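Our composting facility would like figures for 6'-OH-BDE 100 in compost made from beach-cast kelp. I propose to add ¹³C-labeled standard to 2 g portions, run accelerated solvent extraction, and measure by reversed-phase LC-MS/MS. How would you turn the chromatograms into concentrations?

In sediment, this compound and its label each give a second, slightly earlier peak, which ordinary integration omits. That rests on one laboratory's experience, so treat compost as an open case.

Spike blank compost with native compound and label before extraction, and look for both peaks in the labeled channel. Calculate native/label ratios from parent areas alone and from both peaks summed in each channel, each with matching calibration. Process your samples by whichever gives relative recovery nearer 100%, and report that recovery.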